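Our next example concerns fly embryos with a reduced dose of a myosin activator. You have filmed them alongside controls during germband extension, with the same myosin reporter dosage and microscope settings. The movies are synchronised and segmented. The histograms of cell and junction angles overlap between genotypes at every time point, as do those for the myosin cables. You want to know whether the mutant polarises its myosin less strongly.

Can we use the ordinary score, projected onto the body axes? Remember when that score gets us into trouble. It equals A·cos2δ, where A is a cell's polarity amplitude and δ is the tilt of its enriched junctions from the dorsoventral axis. If a pull swings those junctions into line in just one genotype, that genotype scores higher without recruiting anything. We would then need each cell's unprojected amplitude and its rate of change, with the angles analysed separately.

Now look at our histograms. The orientations match throughout, cables included. The cosine discounts both genotypes equally, so it cannot open a gap between them.

We therefore go ahead with the projected score. Average it within each embryo, plot it against time from extension onset, and give the genotype difference with a confidence interval, counting embryos as replicates. A reliably lower curve means weaker polarisation.

Incidentally, labs disagree about how far pulling itself recruits myosin. If you ever compare tissues that deform differently, check that in your own movies.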